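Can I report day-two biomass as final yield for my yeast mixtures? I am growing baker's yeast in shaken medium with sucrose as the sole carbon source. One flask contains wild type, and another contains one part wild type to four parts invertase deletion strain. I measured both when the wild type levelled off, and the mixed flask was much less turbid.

Not yet, because your control's endpoint cannot distinguish delay from lost yield. Run 0%, 20%, 50% and 80% deletion cells at several sucrose concentrations, and compare biomass once each flask reaches its own plateau.

The loss could be real, since your mutants eat sugar without supplying invertase. In Bacillus living on protein, 80% non-producers can prevent measurable growth, even across a membrane, where equal densities let compartment volumes decide the ratio. Results from other organisms are mixed, however. Your slow flask might eventually match or overtake the wild type.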